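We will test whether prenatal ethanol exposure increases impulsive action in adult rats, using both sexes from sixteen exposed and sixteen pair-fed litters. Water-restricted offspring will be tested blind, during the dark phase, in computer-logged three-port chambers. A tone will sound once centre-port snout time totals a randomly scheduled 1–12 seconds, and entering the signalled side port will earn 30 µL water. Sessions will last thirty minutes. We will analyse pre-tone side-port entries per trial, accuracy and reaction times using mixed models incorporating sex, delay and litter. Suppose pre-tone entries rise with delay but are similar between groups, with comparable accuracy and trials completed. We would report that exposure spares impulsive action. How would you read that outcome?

Imagine a thirsty rat with its snout in the centre port, partway through a long delay. If its restraint fails, the first thing it does is pull out. It can then visit a side port or simply poke back in. Because the tone depends on total snout time, leaving apparently only pauses the clock. A rat could therefore withdraw five times, return each time, hear the tone and collect its water. In our analysis it would look just like a rat that held still throughout.

Could the other measures expose that difference? Accuracy and reaction time describe what happens after the tone, so both could be normal. Brief withdrawals cost little time, and trials completed may depend as much on thirst and satiety as on efficiency. Comparable performance does make a major hearing, movement or motivational deficit less likely, while pair-feeding and modelling litter address maternal nutrition and relatedness. None of that tells us whether the rat held its position.

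The rise in side-port entries with delay is reassuring against a floor effect. However, longer delays also provide more opportunity to wander, so the rise does not show that we are capturing every failure to wait. A side entry requires the rat to leave, turn and commit to a choice without a cue. Exposed rats might start that sequence too early more often, yet still stop when they notice that no tone has sounded.

We should read this outcome as no detected increase in completed premature choices, with a real risk that calling impulsive action spared would be wrong. The one addition is to extract pre-tone centre-port withdrawals from the logs and compare them by group and scheduled delay before making that claim. I am fairly sure the blind spot exists, though we cannot say whether an exposure effect lies within it.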